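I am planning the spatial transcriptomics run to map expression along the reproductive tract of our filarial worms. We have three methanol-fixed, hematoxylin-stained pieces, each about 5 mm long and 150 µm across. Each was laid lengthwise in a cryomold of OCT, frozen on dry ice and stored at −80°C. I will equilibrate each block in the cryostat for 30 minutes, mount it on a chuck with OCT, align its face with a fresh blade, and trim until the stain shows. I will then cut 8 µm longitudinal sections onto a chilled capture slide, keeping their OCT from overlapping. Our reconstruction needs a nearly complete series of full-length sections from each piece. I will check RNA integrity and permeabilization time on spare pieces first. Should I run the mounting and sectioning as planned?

A piece 150 µm thick gives you only about 18 sections at 8 µm, so there is little to spare. Your preliminary checks cover RNA quality and permeabilization, and equilibration and a fresh blade should limit tearing. The hematoxylin helps you find the tissue, and keeping the OCT from overlapping protects contact with the slide. But what makes the worm parallel to the cut?

Aligning the block face only helps if the worm is parallel to that face. A piece laid in viscous OCT can settle with one end high or bow slightly, and you cannot judge that well once the block is opaque. Over 5 mm, a tilt of one degree puts one end about 87 µm deeper than the other. Only the remaining 63 µm of depth then passes through both ends, giving you about eight full-length sections. At around 1.7 degrees you get none. Keeping nearly the whole series requires the ends to be level within a section or two, or about 0.2 degrees, which ordinary embedding is unlikely to deliver.

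Trimming until the stain shows would reveal the problem only as you reached the nearer end. Correcting the angle then costs tissue and cannot straighten a bow. If you carried on, you could get clean sections with excellent RNA, each containing a different oblique stretch of worm. Much of the tract would be missing from any one section, and differences in depth could pass for differences along its length.

I would not mount these blocks as planned. I cannot know their tilt, but I am fairly sure the tolerance is too tight to risk your three pieces. Instead, cut a flat bed of OCT on the chuck, free each piece with minimal thawing, lay it flat on that bed and cover it, keeping the chuck's orientation unchanged. Because this adds handling and a thaw, rehearse it on a spare first, and proceed once that spare gives both a nearly complete full-length series and acceptable RNA.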